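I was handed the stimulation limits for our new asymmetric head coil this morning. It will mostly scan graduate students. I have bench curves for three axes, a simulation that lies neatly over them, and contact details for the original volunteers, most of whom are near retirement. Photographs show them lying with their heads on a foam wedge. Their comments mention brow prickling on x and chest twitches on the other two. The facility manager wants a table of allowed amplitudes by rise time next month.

The natural first move is to invite a few of those volunteers back, spot-check an axis or two, and take 20% off everything. But agreement on the chest axes would not validate x, and the same volunteers would bring the same age bias. The brow threshold is the one that grows fastest with age and with distance footward. Nobody imaged those heads on the wedge, and at around 20 mT/m per centimeter, a small slip matters. The simulation only tells me it agrees with the bench.

So I will book x first, with 20–30 people of student age. Each goes into the actual RF coil at full working depth, and a localizer gives me the glabella's offset. I will approach first sensation in small steps at several rise times. Since that slope is borrowed from one coil, I will also test 2 and 4 cm out.

Then I will run a logistic fit on amplitude, rise time, age, and offset, with rise-time interactions for age and offset, keeping those who feel nothing. My table must sit below the 50% curve for young, fully inserted heads.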